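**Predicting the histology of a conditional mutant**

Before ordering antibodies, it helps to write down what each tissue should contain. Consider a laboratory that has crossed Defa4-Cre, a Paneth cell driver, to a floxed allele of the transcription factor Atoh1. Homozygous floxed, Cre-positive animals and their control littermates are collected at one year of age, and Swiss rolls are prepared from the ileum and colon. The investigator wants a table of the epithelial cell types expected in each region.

Predict a mostly enterocyte ileum, with Paneth, goblet and enteroendocrine cells depleted. Predicting Paneth loss alone suits young adults, but with age this cross loses its cell type specificity while keeping its regional specificity. The colon should retain colonocytes, goblet, enteroendocrine and tuft cells, lacking Paneth cells as usual. Ileal tuft cells may persist without Atoh1. Because the evidence is limited and comes from TNF-overexpressing mice, validate at the age of use: count lysozyme, MUC2, chromogranin A and DCLK1 positive cells per crypt-villus unit against age-matched controls.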